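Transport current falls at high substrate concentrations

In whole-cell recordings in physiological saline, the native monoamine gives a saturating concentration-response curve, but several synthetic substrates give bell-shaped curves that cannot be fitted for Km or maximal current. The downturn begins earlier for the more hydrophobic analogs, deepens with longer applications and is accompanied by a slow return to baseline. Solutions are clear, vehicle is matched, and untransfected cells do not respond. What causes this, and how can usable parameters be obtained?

The likeliest cause is substrate accumulating inside the cell. Hydrophobic amines cross the membrane in their neutral form, bind the inward-facing transporter and suppress forward cycling. They then leak out during washout, sustaining the current and slowing recovery. Low-affinity block from outside is the main alternative.

To distinguish these, apply one high concentration for 0.5, 2 and 10 seconds. Recovery that keeps slowing with longer exposure favors accumulation, while either can cause a rebound on washout. Confirm by putting the analog in the pipette, which should suppress the response to the native monoamine.

For usable parameters, record everything at external pH 5.5 (10 mM MES), keeping the pipette at 7.2. This cuts the neutral fraction about 80-fold. It can work for SERT but may not hold everywhere, so check that the native Km shifts only modestly and the downturn disappears.

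Apply substrate by fast perfusion for just long enough to reach a plateau and measure there, excluding any initial capacitive spike. Small cells, low access resistance and a sodium-free internal may help but won't prevent accumulation. Wash until a native reference response recovers, normalize to bracketing references and fit a hyperbola.

If the downturn persists, fit I = Imax × S / (Km + S + S²/Ki), reporting apparent values, pH and application time. When Km and Ki are too close to separate, report the largest observed current relative to the native substrate and the concentration giving half of it. Fitting a simple hyperbola to the rising limb tends to underestimate both Km and Imax.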